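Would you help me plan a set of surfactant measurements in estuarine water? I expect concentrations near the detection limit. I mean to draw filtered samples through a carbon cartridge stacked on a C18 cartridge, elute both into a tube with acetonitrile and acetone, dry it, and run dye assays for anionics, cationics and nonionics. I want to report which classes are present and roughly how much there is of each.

That single collection tube is what I would change. With your kind of extraction, water from one estuary, and possibly others, reads lower for all three classes when the eluates are dried together than when they are assayed apart and summed. Cationics sometimes go undetected, so you could list a class as absent when it is there.

Give each cartridge its own tube. Dry the eluates separately and take each up in about 4 mL of water. From both, use 1.1 mL for anionics, 1.1 mL for cationics and 1.5 mL for nonionics. Correct each result with its own procedural blank, then add the pair. If you find anionics, quote cationics as a minimum, because some may still be masked.

You could later compare both workups on identical replicates and blanks, redissolving everything in equal volumes. One tube is acceptable for that water and range only if the corrected results are detectable and agree for all three classes. For this campaign, start with two tubes per sample.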